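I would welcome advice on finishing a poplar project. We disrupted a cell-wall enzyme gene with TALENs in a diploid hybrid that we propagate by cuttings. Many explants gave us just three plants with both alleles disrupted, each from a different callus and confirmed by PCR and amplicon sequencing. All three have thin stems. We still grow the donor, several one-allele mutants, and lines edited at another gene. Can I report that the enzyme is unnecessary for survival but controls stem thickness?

Both claims must wait for a comparison of whole genomes. Your hybrid's homologs differ at many sites, and cutting or tissue culture can replace a long stretch of one with the other. If that loss of heterozygosity (LOH) allows a null cell to regenerate, separate calli will keep giving you the same altered background. An amplicon cannot show what happened along the chromosome.

1. Tabulate explants treated and plants recovered for each genotype. Your low yield is a warning, although a good yield would not have cleared the plants.
2. Sequence the actual donor stock, all three nulls, the one-allele mutants, and the lines edited elsewhere. This matters most, because the donor defines the starting variation and the controls show what TALENs and regeneration ordinarily do.
3. Select the donor's heterozygous sites and graph alternate reads over total reads along every chromosome of each plant. LOH appears as a run near 0 or 1 instead of 0.5. Zoom in beside the gene, where tracts may be shorter than a kilobase.
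4. In windows of about 500 bases, calculate 2 × window depth / median nuclear depth. Within a tract, two means copy-neutral LOH and one means a lost copy. Look for gains as well.
5. Line up tract ends and note which homolog remains. Equally frequent LOH in controls implicates your protocol. A shared haplotype in tracts unique to nulls suggests selection, though three plants could coincide.

If the nulls remain heterozygous and otherwise sound, call the enzyme dispensable under your growth conditions. If all have long tracts, you know only that those altered plants live, and their thin stems could reflect newly homozygous variants.

In that case, complement each null and compare its stems with those of the same line uncomplemented. Rescue shows a role in that background only. To address survival, silence a covering copy in a null whose heterozygosity you have verified, and sequence whatever keeps growing.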